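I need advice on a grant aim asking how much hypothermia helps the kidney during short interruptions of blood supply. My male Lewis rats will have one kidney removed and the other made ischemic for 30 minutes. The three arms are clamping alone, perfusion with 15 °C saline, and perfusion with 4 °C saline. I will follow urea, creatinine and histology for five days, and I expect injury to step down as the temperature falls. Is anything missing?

A temperature series in saline is the customary design, but it confuses cooling with the effect of the fluid. Your clamped kidneys should be recovering by day 3, while both saline arms may fare about equally badly, with necrosis lasting through day 5. Add arms flushed with a preservation solution such as HTK at both temperatures, keeping ischemia at 30 minutes. Expect less injury than with saline, and the greater benefit at 4 °C. Findings elsewhere are mixed, so verify this ordering in a small pilot with your strain before making it the grant's prediction.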